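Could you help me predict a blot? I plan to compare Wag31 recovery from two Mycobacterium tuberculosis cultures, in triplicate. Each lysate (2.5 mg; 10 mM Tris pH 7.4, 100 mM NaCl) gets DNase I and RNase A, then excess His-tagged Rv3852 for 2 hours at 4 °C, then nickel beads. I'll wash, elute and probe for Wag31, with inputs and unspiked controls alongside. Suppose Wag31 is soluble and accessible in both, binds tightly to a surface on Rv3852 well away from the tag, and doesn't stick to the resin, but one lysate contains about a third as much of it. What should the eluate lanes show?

Let's start with what makes a band. The antibody reports Wag31 that stayed on the beads through the washes, by whatever route. With tight binding, an accessible tag and excess Rv3852, we should capture a similar fraction of the Wag31 in each lysate. Wag31 is the limiting partner, so the amount recovered should follow the amount supplied.

What else could put it there? Another lysate protein could bridge Rv3852 and Wag31, and in a crude pull-down that would look just like direct contact. But we are given tight binding to a surface on Rv3852, and we are comparing recovery. To distort the comparison, a bridge would have to carry a large share of the Wag31 and differ between cultures, which is unlikely when direct capture is already efficient. It would matter only if we used this blot to prove directness. The nucleases make tethering through DNA or RNA unlikely too.

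Could anything hide the difference? Native histidine-rich proteins, notably GroEL1, bind nickel and could take up some capacity. They would have to displace much of the bait, and do so unequally, to shift the ratio. With equal total protein and enough resin for the bait, they should mostly add bands to a stained gel that our Wag31 antibody won't see.

If there were no interaction at all, we would see Wag31 in the inputs and essentially none in any eluate, since it doesn't stick to the resin. The unspiked controls show us that baseline.

So we should see a clear Wag31 band in both spiked eluates, with the poorer lysate giving roughly a third of the signal on an unsaturated exposure. The inputs should show the same ratio of about 3:1, and the unspiked eluates should be blank or nearly so. Recovery normalized to input should be about equal.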